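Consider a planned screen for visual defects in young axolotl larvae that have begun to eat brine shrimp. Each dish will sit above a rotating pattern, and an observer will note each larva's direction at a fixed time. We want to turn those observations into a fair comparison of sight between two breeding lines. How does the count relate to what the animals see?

Let N be the number of larvae, M the number swimming when scored, and W the number swimming with the pattern. The obvious score is W/N, which can be written as

W/N = (M/N) × (W/M).

The first factor measures activity, and the second measures how well the swimmers follow. Suppose nine tenths of swimmers follow in both lines. If nine tenths of one line swim, it scores 0.81. If three tenths of the other swim, it scores 0.27. A threefold gap appears with no difference in sight. Reporting W/M helps, but when M is near zero there is almost nothing to calculate it from. The animals must therefore be swimming when tested.

This is where feeding enters. Satiated Xenopus laevis tadpoles around stage 48 often swim too little to be scored in a pattern test. That observation comes from routine practice, and satiety itself is only a possible cause. A 24-hour fast works for those tadpoles, reared at 16 °C and shown rotating triangles. For axolotls it is the first thing to try, with neither benefit nor harmlessness assured.

The procedure follows from the two factors.

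1. Divide a clutch into a just-fed group and a group left without food for 24 hours, watching their condition.
2. Test several dishes of each in clean medium at the same time of day.
3. Record N, M and W, reverse the rotation, and record them again. The Xenopus timing of 15 minutes per direction is a starting value.
4. Average the two phases, keeping M/N and W/M separate.
5. Judge following against blind larvae, and never infer blindness from stillness.

The argument doesn't extend to learning tasks. Hungry Xenopus fail at color avoidance and are fed before and during that training.

For the screen, adopt the fast if it raises M/N without harming the larvae or their following. Otherwise keep feeding, and in either case treat both lines identically.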